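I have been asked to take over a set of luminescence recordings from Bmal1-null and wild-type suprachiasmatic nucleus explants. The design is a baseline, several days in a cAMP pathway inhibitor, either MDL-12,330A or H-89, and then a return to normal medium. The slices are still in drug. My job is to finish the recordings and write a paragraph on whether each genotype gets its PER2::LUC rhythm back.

A rushed paragraph would say that wild types recover and mutants do not, when the mutants may simply be one medium change short. After these drugs they mostly stay arrhythmic through the first washout and resume after the next. I cannot take reassurance from H-89 being reversible, or from the controls restarting.

So I need two transfers on the calendar. Each goes into a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, sealed and kept at 36 °C. I will record three to seven days after the first and at least a week after the second. I won't substitute extra rinses, since that is untested.

Wild-type and vehicle slices will follow the same schedule, and a few mutants will go into fresh drug to check handling. In detrended traces, I want recurring peaks resembling each slice's own irregular baseline.

The evidence behind this is slight and the mechanism is unknown, so I will give recovery fractions for both stages before calling any suppression persistent.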